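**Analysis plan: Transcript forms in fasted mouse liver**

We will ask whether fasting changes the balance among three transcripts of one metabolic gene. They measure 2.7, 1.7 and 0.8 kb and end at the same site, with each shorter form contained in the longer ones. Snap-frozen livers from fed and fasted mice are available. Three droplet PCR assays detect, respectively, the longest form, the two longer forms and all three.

**Preparation.** Transcripts will be classified by which regions occupy the same droplet. Hexamers and pooled primers would scatter those regions across cDNAs and inflate the short classes. We will therefore copy about 500 ng of DNase-treated RNA in bulk with SuperScript IV and one gene-specific primer just beyond the most 3′ amplicon, then partition the cDNA.

**Inclusion.** Samples must have an RNA integrity number above 9, and wells must have fewer than 20% of droplets positive for any target.

**Estimation.** Long-form concentration will be approximated as −ln(1 − f) divided by droplet volume and corrected for dilution, where f is the triple-positive fraction. Its share of all 3′ copies will be compared between groups, with each mouse as one replicate. A further dilution will test for chance co-occupancy.

**Validation.** One-step and two-step protocols can each create apparent fragments, with unexplained variation among laboratories. We will first run full-length DNA, followed by synthetic RNA characterised by electrophoresis. In cultured hepatocytes, long-form knockdown should leave shorter-form counts stable.

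**Scope.** Estimates will cover only molecules retaining the priming site, and absolute conversion efficiency will remain unknown.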